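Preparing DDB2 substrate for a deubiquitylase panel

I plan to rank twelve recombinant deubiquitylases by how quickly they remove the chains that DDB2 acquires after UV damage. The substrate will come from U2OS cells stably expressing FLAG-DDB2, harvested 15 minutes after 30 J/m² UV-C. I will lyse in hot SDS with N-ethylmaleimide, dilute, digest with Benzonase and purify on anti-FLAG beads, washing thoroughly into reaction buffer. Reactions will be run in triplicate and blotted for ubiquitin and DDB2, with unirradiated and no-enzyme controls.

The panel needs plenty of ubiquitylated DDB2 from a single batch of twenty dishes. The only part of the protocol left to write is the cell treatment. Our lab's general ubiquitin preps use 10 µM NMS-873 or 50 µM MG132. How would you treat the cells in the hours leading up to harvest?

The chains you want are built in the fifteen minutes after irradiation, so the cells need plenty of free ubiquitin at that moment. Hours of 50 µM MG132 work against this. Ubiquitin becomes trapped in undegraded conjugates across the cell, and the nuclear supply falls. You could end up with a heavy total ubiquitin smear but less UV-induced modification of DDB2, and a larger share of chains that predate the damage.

Would NMS-873 escape that problem? It is tempting because p97 pulls modified DDB2 off chromatin. However, p97 also handles many other ubiquitylated proteins, and blocking it strands their ubiquitin too. Before irradiation there is no UV-induced product to preserve, so pretreatment could drain the supply just before DDB2 needs it. You might then retain more DDB2 at lesions while recovering fewer chains. There is also little loss for either drug to prevent, since fifteen minutes comes before most DDB2 degradation and your lysis stops deubiquitylases quickly.

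I would write the protocol without either inhibitor. Keep the cells in ordinary growth medium, give 30 J/m² UV-C, and harvest after fifteen minutes in warm medium. Suppression is a risk rather than a certainty, and labs report mixed results, so first run spare dishes with vehicle or NMS-873, each with an unirradiated partner. Compare the UV-induced ubiquitin signal per unit of purified DDB2. Only a clear gain over vehicle would justify adding the drug to your single batch.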